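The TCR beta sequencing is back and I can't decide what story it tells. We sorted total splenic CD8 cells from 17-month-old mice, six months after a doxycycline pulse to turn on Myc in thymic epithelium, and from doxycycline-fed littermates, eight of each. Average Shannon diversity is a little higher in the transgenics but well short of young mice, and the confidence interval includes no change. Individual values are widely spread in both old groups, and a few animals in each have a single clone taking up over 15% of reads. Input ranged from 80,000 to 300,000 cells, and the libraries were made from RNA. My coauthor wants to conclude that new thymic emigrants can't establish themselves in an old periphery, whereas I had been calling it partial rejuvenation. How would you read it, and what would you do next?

Neither story is supported until you know which thymi regrew. Myc induction may enlarge only about a third, even with good reporter expression, so your average could hide two or three restored mice. Plot diversity against any thymus sizes you recorded.

Those dominant clones look like ordinary age-related CD8 expansions, which drag down Shannon diversity and can hide new emigrants. Unequal input and RNA abundance add noise. Downsample to equal depth, using UMIs if available, and compare rare-clone richness with and without the expansions, checking for dependence on cell input. A transgenic advantage would tentatively favor your reading.

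Next, induce at least three times the transgenics you need, classify them three to six months later by ultrasound calibrated against cellularity, and analyze enlarged, unenlarged and control mice separately. Sequence equal numbers of naive CD8 cells (CD44-low, CD62L-high), perhaps 50,000 per mouse, and record thymic cellularity, absolute naive counts and TRECs. Scanning from two months onward helps distinguish failed from faded regrowth. Your coauthor's claim requires showing that emigrants leave but don't persist, best tested by transferring congenically marked mature thymocytes into old and young hosts.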